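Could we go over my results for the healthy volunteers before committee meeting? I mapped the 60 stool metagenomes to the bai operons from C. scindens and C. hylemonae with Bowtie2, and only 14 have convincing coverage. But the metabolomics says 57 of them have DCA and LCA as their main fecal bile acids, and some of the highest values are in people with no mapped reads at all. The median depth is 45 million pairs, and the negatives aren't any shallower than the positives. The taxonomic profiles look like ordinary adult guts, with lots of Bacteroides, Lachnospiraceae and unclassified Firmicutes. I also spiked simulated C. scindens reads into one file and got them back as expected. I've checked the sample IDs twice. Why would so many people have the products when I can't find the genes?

Your reference is most likely too narrow. In healthy adults, the dominant bai carriers are often uncultured Oscillospiraceae, possibly among your unclassified Firmicutes, and their genes are too divergent for Bowtie2 to map to those two species. Your spike-in only showed that you can recover the reference itself.

Rerun with DIAMOND blastx against Bai proteins that include those carriers (CAG:103, UBA11811), Dorea sp. AM58-8, Eubacterium sp. c-25 and Peptacetobacter hiranonis. Start around 80% identity and add non-Bai homologs as decoys. Broaden references before loosening that cutoff, since distant baiE-like genes occur outside complete operons. Require baiE plus several other genes, but don't insist on baiG or baiI, which some producers lack. Try five high-DCA negatives first, assembling them to confirm clustered genes where coverage allows.

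Any remaining negatives may have producers below detection, since a tiny population can make plenty of DCA. Degenerate baiE qPCR covering the uncultured carriers can test that.

For committee, describe the 14 as carrying close relatives of your two references.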